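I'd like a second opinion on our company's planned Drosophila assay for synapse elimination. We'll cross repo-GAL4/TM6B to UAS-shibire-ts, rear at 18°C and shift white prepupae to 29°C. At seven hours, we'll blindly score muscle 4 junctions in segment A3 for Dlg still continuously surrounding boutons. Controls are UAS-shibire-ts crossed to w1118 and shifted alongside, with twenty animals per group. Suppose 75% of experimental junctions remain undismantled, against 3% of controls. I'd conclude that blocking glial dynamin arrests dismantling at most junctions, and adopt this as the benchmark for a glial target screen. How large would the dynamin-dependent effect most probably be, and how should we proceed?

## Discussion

A gap of 72 percentage points with twenty animals per group would not be sampling noise, even counting animals rather than junctions. Blind scoring handles observer bias, and shifting both groups together handles the faster development at 29°C. The balancer is also manageable, since Tubby on the usual TM6B can be recognized in prepupae.

What else differs between the groups? The controls carry the shibire transgene, but only experimental animals carry the repo-GAL4 chromosome. That gives me pause, because the standard driver is an insertion in repo itself, a gene required for glial differentiation. It also brings abundant glial GAL4 and whatever linked variants have accumulated over the balancer. The comparison assigns all of those effects to dynamin.

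Could a heterozygous driver matter that much? With a late endpoint I would doubt it, but this is a yes or no score taken during a rapid transition. A modest delay, whether at the junction or across the whole animal, could leave many Dlg rings continuous when controls have just lost theirs. If the driver alone left half the junctions intact, for example, shibire would account for only 25 points. Disrupting all glia could also slow metamorphosis generally, and one time point cannot distinguish delay from arrest.

I therefore expect the dynamin-dependent effect to be smaller than 72 points, plausibly involving only a minority of junctions. I am moderately confident of the direction, but these groups cannot establish the size.

Before adopting the benchmark, I would repeat the assay with repo-GAL4 crossed to the same w1118, shifting non-Tubby offspring alongside, and add a later time point staged by head eversion. Only the excess over that driver baseline should set the screen's benchmark, and I would call it arrest only if it persists in animals that keep developing.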